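Bafilomycin is meant to halt the last step of autophagy, so that undigested material accumulates and reveals the turnover rate. It also raises an initiation signal in fed cells, probably through reactive oxygen species. Taking those cells as the baseline can understate the response to starvation.

The difficulty is a general one: giving every group the same measuring agent leaves no group untreated.

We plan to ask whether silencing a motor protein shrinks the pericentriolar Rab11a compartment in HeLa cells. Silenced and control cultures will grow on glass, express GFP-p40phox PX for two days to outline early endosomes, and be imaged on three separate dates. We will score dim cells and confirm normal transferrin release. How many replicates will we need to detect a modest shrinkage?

Any replicate calculation assumes that the controls have something to lose, yet these will carry a marker attached to active machinery, which it may obstruct. The PX domain stands where bafilomycin stood. It ties up PI3P, a lipid that early endosomes need to supply the compartment. Whereas the drug lifts the baseline, this probe could lower it, making an important motor look dispensable however many cells we count.

In Balb 3T3 fibroblasts, expressed PI3P probes behave like inhibitors of the lipid kinase Vps34, dispersing Rab11a without slowing transferrin release. Neither that assay nor dimness certifies an intact compartment. The inhibitors disperse it in HeLa too, though the probe needs testing there. First compare PX, its non-binding R57Q mutant, GFP alone and untransfected cells, measuring the juxtanuclear fraction of Rab11a in confocal stacks. If PX lowers it, switch to EEA1 staining after fixation, and calculate replicates from the variation between probe-free cultures.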